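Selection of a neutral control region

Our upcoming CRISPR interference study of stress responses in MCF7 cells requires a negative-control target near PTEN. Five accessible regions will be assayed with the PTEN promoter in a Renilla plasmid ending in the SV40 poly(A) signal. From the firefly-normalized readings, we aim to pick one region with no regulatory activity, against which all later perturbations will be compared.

A flat SV40 reading will not qualify a region as neutral. In this system, working enhancers can give that reading while boosting reporters with a weak proximal polyadenylation site, probably through improved processing. Choosing one could distort our later comparisons.

We will therefore assay the promoter with and without each region using both SV40 and PTEN's proximal site. We will then silence each region and quantify endogenous isoforms and total mRNA at baseline and after 24 hours at pH 6.5. Only a region without effect in all these tests will become the control.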